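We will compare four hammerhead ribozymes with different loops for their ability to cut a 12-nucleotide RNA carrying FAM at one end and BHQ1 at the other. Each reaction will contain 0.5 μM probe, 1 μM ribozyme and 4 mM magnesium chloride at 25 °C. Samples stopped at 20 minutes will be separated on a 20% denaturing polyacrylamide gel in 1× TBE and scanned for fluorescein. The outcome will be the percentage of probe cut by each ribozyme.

Fraction cleaved will be calculated as P/(P + f × S), where P and S are the product and intact band intensities and f is their brightness ratio per molecule, measured in our gel.

This factor is needed because an intact probe of this kind can be over half as bright as its product on a denaturing gel. A half-cleaved sample would then read about 20% if we assumed sevenfold quenching, and about 60% if we applied no correction. The cause is unsettled, but the calculation does not depend on it.

To obtain f, we will follow one reaction from time zero to its plateau, load equal amounts, scan unstained and subtract background. No-enzyme and inactive-ribozyme lanes will locate the intact band. We will divide final product intensity by starting intact intensity. If uncut probe remains, the divisor will instead be the drop in intact intensity, which requires linear detection.

After confirming that P + f × S is roughly constant across equally loaded lanes, we will apply this factor to all four ribozymes.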